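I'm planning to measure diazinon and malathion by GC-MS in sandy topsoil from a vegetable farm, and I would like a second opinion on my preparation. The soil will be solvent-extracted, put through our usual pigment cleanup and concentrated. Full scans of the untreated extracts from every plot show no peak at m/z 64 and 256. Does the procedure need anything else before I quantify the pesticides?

Most people would simply run the usual preparation and inject, and here that is right. A further decision arises when extracts contain elemental sulfur. In that case, coarse, acid-activated, rinsed copper granules deserve the first try despite EPA's warning about powder, since they leave roughly 80–90% of your two pesticides in clean solvent, although real extracts need checking. Your scans show that sulfur's characteristic peak is absent, so either copper or tetrabutylammonium sulfite would only add handling and losses. Skip sulfur cleanup and proceed with your normal blanks and recovery spikes.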